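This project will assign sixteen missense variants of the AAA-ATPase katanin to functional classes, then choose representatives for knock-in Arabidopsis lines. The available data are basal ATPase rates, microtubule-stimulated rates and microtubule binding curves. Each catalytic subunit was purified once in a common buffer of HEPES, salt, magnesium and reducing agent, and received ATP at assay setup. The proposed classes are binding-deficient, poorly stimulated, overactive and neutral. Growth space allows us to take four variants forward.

Each of these measurements comes from protein that spent hours in purification buffer before meeting assay ATP. Variants can respond unequally to that time without nucleotide, and brief ATP exposure need not reset them. A single condition could thus place a competent variant among the nonbinders, or an overactive one among the neutrals. Classification will wait for paired purifications.

1. Cells expressing wild type and each variant will be split before lysis. One share will be purified without added nucleotide and the other with 1 mM ADP at every stage, including the final column. All other components will be identical. Apparently neutral variants will be included.
2. Yields will be recorded for both shares, with concentrations determined by Bradford to avoid ADP absorbance. Better recovery with ADP will raise a flag, but good recovery will exempt nothing.
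3. Free ADP carryover will be calculated as buffer concentration divided by dilution factor. All reactions will be adjusted to the same final ADP so that inhibition is not confused with history.
4. Specific activity will be measured without microtubules and at saturation. Both rates will accompany the stimulated-to-basal ratio, which falls if basal activity alone rises.
5. Binding and dissociation will be measured for both shares, with one ATP concentration in all binding solutions.
6. Each variant will be compared with condition-matched wild type, using independent purifications as replicates.
7. A firm class will require agreement between conditions. Other variants will be labelled preparation-dependent, with both results shown. Binding in either condition will rule out the description "unable to bind".

The four class representatives will come from the firm assignments. A plant phenotype that contradicts its class will prompt repurification, and mechanistic claims will require data on folding, assembly and bound nucleotide.

How widely this effect applies is uncertain, as is which preparation better represents living cells. We will therefore pilot both conditions on wild type and a few variants before processing the rest.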